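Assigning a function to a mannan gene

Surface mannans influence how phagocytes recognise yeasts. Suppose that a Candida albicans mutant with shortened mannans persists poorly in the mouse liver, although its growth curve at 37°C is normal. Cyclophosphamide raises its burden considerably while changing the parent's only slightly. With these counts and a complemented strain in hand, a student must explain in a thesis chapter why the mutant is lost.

A quick verdict of immune clearance would treat two assumptions as facts: that mice stay at 37°C, and that the drug changes only immunity. Mice actually warm to about 37.8°C during their active night, and some mannan mutants scarcely grow at 38°C. Cyclophosphamide can make the animals roughly one degree cooler. A heat-tolerant parent gains little from this, so even rescue confined to the mutant may be thermal.

The student should compare all three strains on plates and in liquid at the usual culture temperature and at a verified 36, 37, 38 and 39°C. Over at least three runs, a falling mutant-to-parent growth rate ratio that complementation corrects reveals an intrinsic defect.

Day and night core readings then show whether treatment moves mice below the strain's limit. If so, treated animals should be warmed to control temperatures. Renewed loss of the mutant implicates heat, while continued persistence implicates immunosuppression or some other drug effect. This last control matters because rescue through cooling is so far an inference from little evidence.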